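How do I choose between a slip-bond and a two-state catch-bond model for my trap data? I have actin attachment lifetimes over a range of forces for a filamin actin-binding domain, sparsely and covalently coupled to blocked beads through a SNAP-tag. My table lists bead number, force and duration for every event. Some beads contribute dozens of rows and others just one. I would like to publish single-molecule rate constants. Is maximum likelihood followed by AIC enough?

Each row arises when something in the chain from bead to actin gives way, and that need not be the filamin–actin bond. Even blocked beads with covalent coupling can bind just once, probably because adsorbed protein is torn from the blocking layer. For those events, the observed rate is the bond's rate plus the anchor's. AIC cannot tell whether a fast component comes from a second state or a weak anchor.

Before fitting, group by bead. Call beads active only with at least two separate loaded events, and fit only those that always release in one step. Report single-event beads separately, retaining them in the total tested. If they supply few rows, your fit may barely move, but the active fraction behind your single-molecule claim could change considerably. Aim for about 0.1.

Support for this filter is only qualitative, so validate it. Omit the SNAP ligand from a batch and treat it identically, full filamin fusion included. Tag-only beads cannot substitute. If that batch passes, improve washing or raise the cutoff. Once lifetimes agree between retained beads at matched forces, compare your models.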